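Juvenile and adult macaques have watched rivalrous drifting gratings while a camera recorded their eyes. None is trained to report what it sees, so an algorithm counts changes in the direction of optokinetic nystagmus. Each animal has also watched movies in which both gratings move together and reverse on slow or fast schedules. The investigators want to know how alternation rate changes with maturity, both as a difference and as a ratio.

Taking the counts literally would probably make the ages look more alike than they are. The reason follows from how a count is built.

1. An animal switching T times per minute for t minutes makes Tt switches. If each is detected with probability h, the algorithm finds hTt on average.

2. Blinks and tracking noise add events. If these arrive at a steady f per minute, they contribute ft.

3. Adding the two and dividing by t gives the expected measured rate, M = hT + f. Because this is linear, M can correlate very highly with T while being wrong.

4. The error is M − T = f − (1 − h)T. It is positive below T = f/(1 − h) and negative above, so slow animals read high and fast animals read low. Nothing here requires brief percepts to be missed preferentially, so less smoothing may not help.

5. For groups with shared errors, subtraction cancels f, giving T2 − T1 = (M2 − M1)/h.

6. Inverting step 3 gives T = (M − f)/h, so T2/T1 = (M2 − f)/(M1 − f). For illustration, let h = 0.8 and f = 2. True rates of 6 and 18 become 6.8 and 16.4, and a threefold ratio looks like 2.4-fold.

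7. The movies supply known values of T. Regress detected on scheduled rate to obtain h as the slope and f as the intercept. Cross-check by matching events within about 1.5 seconds, centered on the usual lag, allowing for chance matches.

8. Compare coefficients, blinks and tracking loss between ages. If errors differ, invert each group's line separately, since surplus false events in the faster group can widen the gap.

9. Bootstrap animals through fitting and comparison, and report raw and corrected results.

Support for this model is slim and comes from human observers, so check that corrected movie rates match the schedules in held-out monkeys. Without reports, it remains an assumption that the same coefficients hold during rivalry.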